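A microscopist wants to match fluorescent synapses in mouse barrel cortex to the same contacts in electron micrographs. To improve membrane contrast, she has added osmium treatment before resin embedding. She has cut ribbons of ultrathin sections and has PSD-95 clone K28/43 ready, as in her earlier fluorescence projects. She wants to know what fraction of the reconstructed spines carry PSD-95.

Begin with how a spot arises. A monoclonal antibody binds one small feature of a protein, its epitope, and may also stick elsewhere. Thus, observed puncta = synapses with a recognizable epitope + nonspecific spots.

Processing can change both terms while the number of synapses stays constant. After osmium, K28/43 gives dense nonspecific labeling, so spines could score positive by chance.

Clones from the same immunization can bind differently, so they need not fail together. It follows that she should change the clone before the preparation, especially since removing resin would damage the ultrastructure she needs. K28/38, K28/74, K28/86 and K28/91 all work after osmium.

Both terms also depend on the specimen, so she should titrate these clones on serial 70 nm sections of her own osmicated blocks, alongside synapsin and an independent PSD-95 antibody. Real postsynaptic densities usually cross at least two sections, face presynaptic label and lie outside nuclei.

Defining synapses with the reference marker gives two scores. Sensitivity is detected synapses divided by volume, and specificity is detected synapses divided by all of the candidate's puncta. She should score spines with a clone that does well on both.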